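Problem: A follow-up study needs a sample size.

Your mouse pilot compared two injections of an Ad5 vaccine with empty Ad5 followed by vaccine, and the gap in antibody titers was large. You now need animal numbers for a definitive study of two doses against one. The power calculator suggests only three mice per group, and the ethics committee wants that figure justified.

Mice previously given Ad5 usually make weaker antibody and CD8 responses to antigens it later encodes. Your pilot gap therefore probably overstates the prime's benefit, leaving the follow-up underpowered.

Repeat the pilot with a matched buffer-then-vaccine arm. Base the power calculation on the two-dose mean log titer minus that arm's. Also subtract buffer-first from empty-first, with two-sided confidence intervals, separately for antibodies, T cells and protection. Check those signs before fixing numbers, because experience differs among laboratories and antibodies occasionally increase, as with epitopes displayed on the capsid fiber.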